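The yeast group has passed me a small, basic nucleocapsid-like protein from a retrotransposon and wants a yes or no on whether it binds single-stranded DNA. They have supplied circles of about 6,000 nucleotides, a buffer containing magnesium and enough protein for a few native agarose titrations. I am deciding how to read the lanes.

A quick verdict of "nothing slowed, so nothing bound" could discard a real binder. Near saturation, HIV-1 NCp7 condenses dilute single-stranded circles in magnesium so tightly that they overtake free DNA. That is unproven for this protein, so I must find its own thresholds. I will start at 1 ng/µL DNA with 100 mM NaCl and 1 mM magnesium, titrate past one protein per eight nucleotides, and inspect both sides of the free band. Progressive acceleration would indicate binding with compaction. Smearing would suggest separate aggregation, which diluting both partners should reduce.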